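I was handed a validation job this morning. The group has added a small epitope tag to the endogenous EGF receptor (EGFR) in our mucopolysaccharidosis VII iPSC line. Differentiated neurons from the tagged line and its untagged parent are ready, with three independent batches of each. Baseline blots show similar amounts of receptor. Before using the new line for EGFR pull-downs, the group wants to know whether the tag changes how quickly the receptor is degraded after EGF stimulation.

Do I need more than the usual EGF chase? In this disease, neurons can dispose of EGFR normally while failing to clear CAR, the coxsackievirus and adenovirus receptor, which enters through lipid rafts. The evidence is narrow, but if I were judging overall receptor degradation or the benefit of enzyme replacement, I would test both.

Here the tag is on EGFR, and the question is whether it alters that same protein's loss. I am extrapolating to no other cargo, and I already have the cell type we will use. A CAR blot would tell me nothing about the tag, so I will run the standard assay.

1. I will plan matched wells of tagged and parental neurons for every harvest in each batch.
2. I will bind EGF at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C so that uptake starts together.
3. I will harvest at 0, 0.5, 4 and 24 hours. These starting conditions come from progenitors, so I will pilot them on spare parental neurons and adjust until I see clear loss.
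4. I will blot both lines with the same EGFR antibody, choosing one whose binding site the tag leaves intact. Actin will be my loading control, and exposures will stay in the linear range.
5. I will calculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline).
6. I will compare the curves with each batch as one replicate, and report the difference with its uncertainty.

If they agree closely, I will write that the tag does not detectably change EGF-induced EGFR degradation in these neurons. If they differ, I will flag the line before anyone starts the pull-downs.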